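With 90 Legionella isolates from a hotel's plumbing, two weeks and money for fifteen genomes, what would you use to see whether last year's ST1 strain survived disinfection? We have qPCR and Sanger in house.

I would screen all 90 in house to find the ST1 isolates, then spend the genomes on comparing those with last year's strain. ST1 is so widespread that finding it again doesn't establish survival. Book the sequencing now, because turnaround is your tightest constraint.

In the first three days, run qPCR for L. pneumophila (mip) and serogroup 1 (wzm) on boiled preps from pure cultures. Latex agglutination is a good substitute if primers would be slow to arrive. Sanger sequence two loci from the standard sequence-based typing scheme, such as flaA and pilE, on the serogroup 1 isolates, and set aside any that differ from ST1. Matches are only candidates, so complete all seven loci on your shortlist if time allows. A published ST1-specific qPCR is faster if you can get it promptly and set its cutoff with known controls at similar DNA concentrations. Descendants could lack a marker that last year's isolate carries, so if you find few or no candidates, run the two Sanger loci on the L. pneumophila that screened negative before ruling them out.

Submit DNA by about day five or six, subculturing candidates while you screen because growth on BCYE takes around three days. Use two or three genomes for last year's isolates, unless they are already sequenced, and the rest for current candidates spread across risers, hot water returns, tanks and previously positive outlets. Different locations tell you more than several colonies from one tap.

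Map the reads to an ST1 reference such as Paris, mask recombination and include unrelated public ST1 genomes, ideally local ones. Old and new isolates that cluster within a few SNPs, apart from the background, strongly support persistence. Avoid a rigid cutoff, since unrelated ST1 isolates can be very close, and reseeding from the same supply can look identical to survival. If last year's isolate and genome are both unavailable, you can only show that ST1 is present again.

If sequencing runs late, report the seven-locus types as provisional. Tell whoever manages the water system about the positive cultures now, since those need action whichever strain they are.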